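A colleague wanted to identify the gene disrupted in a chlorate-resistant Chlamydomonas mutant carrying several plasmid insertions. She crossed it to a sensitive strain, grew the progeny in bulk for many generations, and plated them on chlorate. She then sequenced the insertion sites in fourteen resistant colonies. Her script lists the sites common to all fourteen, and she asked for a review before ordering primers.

The script could discard the right insertion. Loss of any of several nitrate assimilation genes gives chlorate resistance, and her plates select new mutants along with inherited ones. A resistant colony can therefore truly lack the causal insertion, however deeply she sequences. She should keep sites present in most colonies, provisionally twelve of fourteen, even if perfect matches exist. The exception rate is unknown here, so she should revise that cutoff as she genotypes. She should confirm noncarriers by PCR and test allelism with the original mutant. Resistance at another locus does not count against her candidate.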